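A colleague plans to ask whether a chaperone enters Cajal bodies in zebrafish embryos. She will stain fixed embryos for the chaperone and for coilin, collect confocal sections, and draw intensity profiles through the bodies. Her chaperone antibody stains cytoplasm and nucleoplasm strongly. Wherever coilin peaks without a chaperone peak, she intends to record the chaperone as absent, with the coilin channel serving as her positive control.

Each profile arises from one antibody binding its own target, so a coilin peak shows only that the coilin antibody works in Cajal bodies. Strong chaperone staining nearby does not fill the gap. In chicken cells, one p32 antibody stains an overexpressed fusion in cytoplasmic clumps and nucleoplasm while missing its nuclear puncta. The reason is unknown, as is whether zebrafish antibodies or native proteins are affected.

She should add embryos expressing a fluorescent chaperone fusion that keeps the epitopes and reaches the nucleus. She should stain them with her chaperone antibody under the identical protocol, keeping the fusion, secondary and coilin labels distinguishable. Once she has confirmed that the diffuse fusion stains, she should draw profiles through Cajal bodies picked by the fusion's fluorescence and look for matching antibody peaks. This tests detection and says nothing about native recruitment.

Matching peaks would let her describe negative endogenous staining as "no detectable enrichment". A fusion that never enters leaves the antibody unvalidated there. If fluorescent bodies go unstained, she should record recruitment as undetermined. I would approve the plan with this control added.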